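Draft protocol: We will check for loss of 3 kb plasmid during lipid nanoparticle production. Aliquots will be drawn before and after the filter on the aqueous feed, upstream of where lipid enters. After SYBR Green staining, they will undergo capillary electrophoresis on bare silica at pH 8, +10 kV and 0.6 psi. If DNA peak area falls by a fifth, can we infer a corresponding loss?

Comments: Assigning a peak by its timing is risky when another detectable species could keep pace with it. In finished formulations, stained nanoparticles overlap free plasmid under these settings and inflate its apparent amount. That requires particles, however, and both aliquots are drawn before any lipid is added. A reproducible fall within the linear range therefore does indicate that about a fifth of the DNA is lost across the filter. Keep the settings as drafted.

1. Prepare plasmid standards in the feed buffer.
2. Dilute and stain standards and samples identically.
3. Run replicate injections at +10 kV and 0.6 psi.
4. Convert summed DNA peak areas to concentrations, and report recovery as 100 × after/before.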